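A treatment aimed at one target often removes other vulnerable material too. EDTA, used to split ribosomes, withdraws magnesium and also releases some of their proteins. The ribosomal RNA stays intact, yet a true component such as RPS10 turns up apart from its subunit, as though it had never belonged.

Likewise, the protease that harvests cells growing from heart tissue probably strips the dish's adhesive coating. In serum-free medium, later harvests can collapse, and productive tissue looks exhausted. In both cases, collateral loss passes for biology.

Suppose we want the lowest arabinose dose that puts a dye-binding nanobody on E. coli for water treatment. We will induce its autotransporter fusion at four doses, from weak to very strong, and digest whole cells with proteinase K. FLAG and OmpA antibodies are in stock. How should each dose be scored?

Here the intended target is external nanobody, and the collateral loss is internal nanobody, reached through an envelope that expression may weaken. Envelope damage could thus pass for successful display. OmpA, like the RNA, is too durable to warn us: it can stay near 90% while soluble periplasmic SurA falls by nearly half.

Unlike a coating, this loss cannot be replaced, so it must be measured. At every dose, blot fusion and SurA from the same mock and digested samples. Reject any claim of display where their losses match, even at 50%. Choose the lowest dose at which fusion loss clearly exceeds SurA loss and unpermeabilised cells stain.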